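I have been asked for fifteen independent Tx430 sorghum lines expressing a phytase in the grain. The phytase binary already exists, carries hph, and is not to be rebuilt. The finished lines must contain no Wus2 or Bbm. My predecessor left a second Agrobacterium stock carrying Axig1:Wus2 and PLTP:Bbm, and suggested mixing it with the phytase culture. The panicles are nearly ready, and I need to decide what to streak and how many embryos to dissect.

Before counting embryos, I should ask which cell makes WUS. The cells I want receive only the phytase T-DNA, so their stimulus must come from a neighbour. Axig1 is weak. It serves when the expressing cell itself regenerates, but here it could leave me with nothing. PLTP on Bbm alone appears not to compensate, so I will get a vector with PLTP driving both genes.

I will bring both cultures to OD550 0.7, mix nine parts phytase to one part morphogene, and infect for five minutes, with each culture alone as a control. After a week of co-cultivation and a week of rest, I will mature on 20 mg/L hygromycin and root without it. PCR will identify escapes and morphogene carriers for discarding, and junction PCR will separate siblings.

Assuming 10% usable events per embryo and a twofold margin, I need 2 × 15 / 0.10 = 300 embryos. The evidence against Axig1 is limited, and my construct may yield less, so I will revise that figure after the first batch.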